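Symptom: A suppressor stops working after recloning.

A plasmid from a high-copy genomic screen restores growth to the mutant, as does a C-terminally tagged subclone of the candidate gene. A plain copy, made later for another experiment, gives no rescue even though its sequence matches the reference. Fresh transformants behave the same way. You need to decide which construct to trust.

Library fragments can end within a reading frame, leaving the vector to encode the protein's tail. A tag also supplies a tail. Your two successful plasmids may therefore suppress through an altered terminus, while the plain copy correctly reports what the wild type does. Do not discard it because it is outvoted or because the tagged protein blots well.

Check: Sequence the library plasmid at both junctions. Look for the native start and stop, and translate any continuation into the vector. Make sure that the plain copy uses the same backbone and has its native promoter and 3′ UTR. Retest all three alongside empty vector on the same plates.

Action: If the plain copy now rescues comparably, dosage suppression is supported. If it still fails, use its flanking sequences to express the exact library variant and a full-length protein with an unrelated tail. Rescue by both implicates the changed end. Report the allele that works.

Limit: Evidence for this effect is sparse, and some slightly shortened hits also suppress when intact, so test each candidate directly.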